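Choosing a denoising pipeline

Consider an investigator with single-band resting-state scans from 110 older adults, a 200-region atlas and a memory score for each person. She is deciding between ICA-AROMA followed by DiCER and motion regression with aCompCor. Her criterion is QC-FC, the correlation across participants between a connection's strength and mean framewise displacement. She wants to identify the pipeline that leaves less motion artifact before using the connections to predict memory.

She needs a distribution of scores for the first pipeline. ICA begins from random values, so AROMA removes somewhat different components on each execution. DiCER derives its regressors from the residuals and amplifies the variation. One might expect this to cancel over 110 people, but mean QC-FC can vary by roughly 0.1 between executions, enough to reverse its sign or a close ranking. A fixed seed preserves one arbitrary result, and a participant bootstrap of that result cannot show the others.

The procedure has six steps.

1. Fix the sample, minimal preprocessing, atlas and DiCER settings.
2. Execute ICA-AROMA about ten times per person under different recorded seeds. Inspect the decompositions to ensure that caching or a default seed has not duplicated them.
3. Take each replicate independently through tissue regression, DiCER, filtering and connectivity estimation, deriving new tissue signals and regressors.
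4. Obtain QC-FC for each cohort replicate, summarized by the signed mean and the median absolute value. Do not pool connectivity beforehand, which would test another pipeline.
5. State the mean, minimum and maximum of each summary. For K replicates with standard deviation s, the algorithmic standard error is s/√K. Increase K until this is small relative to the difference between pipelines. A user who executes the pipeline once still faces the whole range.
6. Score the deterministic aCompCor pipeline once. If it lies within the range, the ranking depends on the execution. Estimate sampling uncertainty with a paired participant bootstrap of the replicate-averaged difference.

In every replicate, also examine the rank correlation of QC-FC with inter-regional distance, a measure of preserved signal, and memory prediction. Compare one to five DiCER iterations, since more can tighten QC-FC while harming distance dependence, stability and prediction.

Evidence for the size of this variation is limited to a little single-band data, so the investigator's own range is her best guide.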